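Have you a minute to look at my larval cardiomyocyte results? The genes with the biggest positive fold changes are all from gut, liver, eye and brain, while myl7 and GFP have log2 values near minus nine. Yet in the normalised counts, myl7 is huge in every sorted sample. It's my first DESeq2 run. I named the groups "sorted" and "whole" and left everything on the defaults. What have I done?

Your comparison is almost certainly just the wrong way round, and the sort looks to have worked well. DESeq2 orders groups alphabetically and uses the first as the reference, so it has reported whole relative to sorted. Gut, liver, eye and brain genes are positive because they are more abundant in whole larvae. Minus nine for myl7 and GFP means roughly 500-fold enrichment in your sorted cells, which fits your counts.

Assuming your column is called condition, run resultsNames(dds) and you should see condition_whole_vs_sorted. To get the direction you want, use res <- results(dds, contrast = c("condition", "sorted", "whole")). The fold changes will switch sign and the p-values will stay the same.

For ranking genes, I'd also shrink the fold changes so that noisy, low-count genes don't crowd the top. Set dds$condition <- relevel(dds$condition, ref = "whole"), rerun dds <- DESeq(dds), then use lfcShrink(dds, coef = "condition_sorted_vs_whole", type = "apeglm"), which needs the apeglm package installed.

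You should then find myl7 and GFP near plus nine, with other cardiac genes such as the troponins also strongly positive. Regenerate any gene lists, plots or enrichment analyses made from the old table, and keep the relevel line in your script so the reference is always explicit.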